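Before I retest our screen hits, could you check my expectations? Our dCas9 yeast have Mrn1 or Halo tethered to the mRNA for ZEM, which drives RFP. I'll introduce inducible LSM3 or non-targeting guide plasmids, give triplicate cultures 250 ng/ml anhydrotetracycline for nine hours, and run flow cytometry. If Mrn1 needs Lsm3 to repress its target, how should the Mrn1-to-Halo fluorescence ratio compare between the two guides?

The obvious expectation is that the ratio goes up with the LSM3 guide. Tethered Mrn1 lowers ZEM output and hence RFP, so with the non-targeting guide the Mrn1-to-Halo ratio should sit below one. Depleting something Mrn1 needs should relieve that repression.

Could the guide plasmids shift the reporter without induction, though? Any burden from carrying a plasmid is shared by the non-targeting cultures, and both groups get the same anhydrotetracycline. General effects of either guide on RFP should also appear in the Halo strain and largely divide out. Leaky expression of the LSM3 guide would just start the same knockdown early. That could shrink an induced-versus-uninduced difference, but you're comparing guides after induction, so it still tests dependence on Lsm3.

So the expectation holds. The Mrn1-to-Halo ratio should be higher with the LSM3 guide than with the non-targeting guide, moving towards one, though probably not all the way, since knockdown is partial and existing Lsm3 takes time to dilute out over nine hours.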